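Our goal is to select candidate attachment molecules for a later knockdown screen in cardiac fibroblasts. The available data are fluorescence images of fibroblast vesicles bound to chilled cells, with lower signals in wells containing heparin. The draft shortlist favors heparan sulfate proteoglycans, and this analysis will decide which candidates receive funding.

Inhibition by heparin can occur even where heparan sulfate hinders attachment, so the shortlist could be misdirected. Clearing these chains from fibroblasts or their vesicles can multiply binding by about 2 to 2.5. Before ranking candidates, we will compare verified heparinase digestion of each surface with mock treatment. A digested pilot will set the gain, with linearity spanning 0.1 to 5 times mock. Reduced binding will keep proteoglycans first, whereas increased binding will prioritize matrix proteins such as fibronectin. Evidence across laboratories is inconsistent, making this local check necessary.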